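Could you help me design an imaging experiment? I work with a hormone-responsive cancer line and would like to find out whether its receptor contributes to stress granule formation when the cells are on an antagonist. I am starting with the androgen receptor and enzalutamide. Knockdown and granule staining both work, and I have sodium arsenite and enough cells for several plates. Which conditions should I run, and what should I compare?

Choose your arsenite dose in antagonist-treated cells, and keep it too low to induce granules alone. Enzalutamide sensitizes receptor-positive cells enough that about 20 µM can suffice. The usual 500 µM risks a false negative because the receptor's contribution is no longer visible beyond about 100 µM.

1. Expose control-siRNA cells to 10 µM enzalutamide or vehicle for 24 hours. Challenge each set with 0, 10, 20, 50 and 100 µM arsenite for 60 minutes.

2. Select the smallest dose giving unmistakable granules with enzalutamide and background levels with vehicle. Enzalutamide alone should also give background. Do not aim for a half-maximal vehicle response, since sensitized cells will already be well past their threshold.

3. Repeat the pretreatments in control and knockdown cells, with and without your selected dose. Reduce that dose if arsenite alone produces granules.

4. Fix separate wells at 30, 60 and 75 minutes, moving these times if your controls are unusually fast or slow.

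5. Compare the granule-positive fractions of knockdown and control cells given both agents. Expect knockdown to lag at 30 and 60 minutes and draw level around 75. Describe this as a delay, since cells that catch up have not lost the ability to assemble granules.

6. Include high-dose wells solely to demonstrate that ability, and check that knockdown has not altered G3BP1, YTHDF3, YB-1 or CAPRIN1 levels.

7. Run a protein degrader beside the siRNA, confirming that receptor mRNA remains. Assembly can survive almost complete loss of androgen receptor protein, which suggests a role for the transcript.

Support for this exact window is limited to one prostate line and one siRNA, so verify your result with an unrelated siRNA against the receptor. Other androgen receptor antagonists can also sensitize cells, but do not expect that from docetaxel or olaparib, or in cells lacking the receptor.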